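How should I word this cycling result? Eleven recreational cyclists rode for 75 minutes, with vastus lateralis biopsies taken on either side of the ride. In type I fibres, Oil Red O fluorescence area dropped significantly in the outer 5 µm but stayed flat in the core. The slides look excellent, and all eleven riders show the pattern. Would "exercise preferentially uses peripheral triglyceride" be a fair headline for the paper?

Hold that headline until BODIPY 493/503 staining or electron microscopy supports it. Oil Red O favours the periphery and can leave the core looking unchanged when both regions have lost similar proportions. Eleven matching riders cannot rule out a shared staining artefact. Restain spare paired sections, measure the percentage of each region stained, and test whether the change differs between regions. Support for BODIPY is still modest, so show both dyes' results. If no tissue remains, write that peripheral staining decreased and that central depletion may have gone undetected.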